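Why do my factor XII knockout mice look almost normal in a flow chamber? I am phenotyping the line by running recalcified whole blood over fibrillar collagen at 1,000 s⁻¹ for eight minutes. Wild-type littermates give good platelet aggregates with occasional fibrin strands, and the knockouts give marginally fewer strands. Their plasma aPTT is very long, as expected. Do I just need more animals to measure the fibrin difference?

Collagen alone produces little fibrin in a short arterial run, whereas adding immobilised tissue factor (TF) produces much more, and part of that can still require factor XIIa. Your wild types have almost nothing to lose, so change the surface before using more mice.

Lay down two collagen spots, overlay the downstream one with roughly 500 pM TF, and treat that as your main readout. Adjust the TF until wild-type fibrin appears chiefly between minutes four and eight. On each surface, calculate Δ = wild-type coverage − knockout coverage, then take Δ(with TF) − Δ(without TF). Give the raw baselines too, because percentages of a near-background signal mislead.

Support comes from limited human work, with conflicting results elsewhere, so pilot this in wild-type blood. Corn trypsin inhibitor (40 µg/mL at collection) and inactivated factor VIIa (1 µM) should each reduce fibrin, and do more together. Those doses may need adapting for mice. If corn trypsin inhibitor changes nothing, revisit the TF density before concluding that your line has no phenotype.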